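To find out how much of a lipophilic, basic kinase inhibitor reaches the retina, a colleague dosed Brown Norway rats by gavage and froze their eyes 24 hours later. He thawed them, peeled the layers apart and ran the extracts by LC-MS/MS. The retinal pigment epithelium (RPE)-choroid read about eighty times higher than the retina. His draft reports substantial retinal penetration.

Much of that retinal signal could come from adhering pigment. At a true hundredfold concentration difference, 1% contamination doubles the reading.

Repeat with new eyes, drawing aqueous and vitreous before enucleation. Give each globe 90 minutes in 2 mL of room-temperature 10% neutral buffered formalin, which helps the retina detach cleanly, and confirm separation histologically. Pigmented eyes should retain most of their drug, though few compounds have been checked. Verify this by comparing unseparated retina, RPE-choroid and sclera between each rat's fixed eye and its fresh partner.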